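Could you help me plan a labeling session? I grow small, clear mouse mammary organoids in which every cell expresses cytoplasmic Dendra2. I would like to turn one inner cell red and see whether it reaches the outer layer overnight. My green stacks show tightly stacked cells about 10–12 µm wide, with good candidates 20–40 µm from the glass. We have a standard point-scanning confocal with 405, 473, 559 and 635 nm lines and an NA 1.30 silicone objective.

Mark the cell by primed conversion. The usual 405 nm pulse converts protein all along its cone, so it could redden an outer cell that you would later mistake for a migrant. Turning down the power does not remove that cone. In primed conversion, blue light creates a short-lived intermediate and red light converts it. At high numerical aperture, this concentrates conversion near the focus without beam-separating optics.

1. Use your NA 1.30 objective and favor the shallowest suitable cells. These choices matter most. Expect a zone about 4 µm thick at 20 µm depth and about 8 µm at 50 µm. Near NA 1.05, it becomes as thick as a whole cell.
2. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, a ratio near 1:500.
3. Select the fastest scan, about 2 µs per pixel, since longer dwell times broaden the zone. Switch off sequential acquisition so both lasers illuminate together.
4. Focus on the middle of the cell and draw a circle 4–5 µm across, entirely within its borders.
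5. Scan for several seconds to a minute, pausing to view red fluorescence with 559 nm excitation.
6. If the cell is faint, scan longer or repeat after half an hour. A weaker red laser may need several minutes. Leave the blue power alone, because raising it bleaches Dendra2.
7. Collect a z-stack and examine side views. Follow only organoids in which the target is the sole red cell.
8. Use spare organoids to find the shortest exposure that you can still detect the next morning on your tracking setup.

Those widths come from protein gels, and the evidence in living tissue amounts to example zebrafish neurons. Check that your marked cells survive and move like their neighbors before interpreting their paths.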